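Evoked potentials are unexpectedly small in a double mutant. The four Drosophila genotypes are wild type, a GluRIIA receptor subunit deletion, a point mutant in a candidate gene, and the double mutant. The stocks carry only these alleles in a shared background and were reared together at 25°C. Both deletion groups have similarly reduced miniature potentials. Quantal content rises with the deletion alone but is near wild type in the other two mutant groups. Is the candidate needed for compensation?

**Diagnosis:** The usual reading applies, and this pattern supports a defect in homeostatic compensation.

Wild type becomes a misleading baseline when experimental larvae carry a muscle Gal4 driver, which can lower quantal size and raise quantal content by itself. Rearing at around 29°C or above adds another difficulty, since heat can weaken compensation for impaired receptors. These larvae carry no driver and grew at 25°C. They need neither a driver control nor a cooler repeat.

**Procedure:**

1. Apply your normal recording criteria to all four genotypes. Check resting potential and input resistance so that damaged or leaky muscles do not account for the small responses.
2. Calculate quantal content at every junction by dividing the mean evoked amplitude by the mean miniature amplitude.
3. Compare the deletion with wild type. Smaller miniatures with increased quantal content confirm that compensation works under your conditions.
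4. Compare the candidate single mutant with wild type to assess baseline transmission. Its normal quantal content argues against a general loss of release.
5. Divide the double mutant's quantal size and content by those of the candidate single mutant, calling the ratios m and q. Full compensation gives q ≈ 1/m, so halved miniatures would require doubled content. A q between 1 and 1/m indicates partial compensation, and q ≤ 1 indicates none.
6. Test whether the deletion's effect on quantal content depends on the candidate allele, for example with the interaction term of a two-way analysis of log quantal content. Account for junctions that come from the same larva.
7. Count boutons to see whether the double mutant simply has a smaller terminal.

**Resolution:** If the interaction holds and the muscles and terminals are comparable, report that the mutation impairs compensation. Confirm the gene assignment as usual with a second allele or a genomic rescue.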